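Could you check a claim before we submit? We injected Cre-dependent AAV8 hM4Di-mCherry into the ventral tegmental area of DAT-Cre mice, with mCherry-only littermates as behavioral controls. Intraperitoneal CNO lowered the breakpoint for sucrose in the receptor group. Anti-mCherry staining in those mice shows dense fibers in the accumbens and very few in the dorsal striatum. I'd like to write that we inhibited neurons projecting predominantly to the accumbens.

Stain your control brains before writing that. Your present images show where the receptor accumulates. Axons can carry too little fusion protein to detect, even with an antibody, and still lose output when CNO inhibits their cell bodies. Unfused mCherry fills axons and is the better guide to where they go.

1. Check that the controls match in serotype, promoter, titer, volume, coordinates and expression time.
2. Confirm that similar midbrain populations are labeled, looking especially for spread into the substantia nigra.
3. Stain and image matched striatal sections from both groups identically.

If the maps agree, "predominantly" is supported. If unfused mCherry extends further dorsally, describe that whole territory as potentially affected. The evidence for such mismatches is qualitative, so there is no correction factor to use in place of this comparison.

To attribute the lower breakpoint to accumbens-projecting neurons, you would need to restrict the receptor to them and retest, remembering that their collaterals remain exposed. To call the dorsal striatum spared, measure dopamine release there with and without CNO.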